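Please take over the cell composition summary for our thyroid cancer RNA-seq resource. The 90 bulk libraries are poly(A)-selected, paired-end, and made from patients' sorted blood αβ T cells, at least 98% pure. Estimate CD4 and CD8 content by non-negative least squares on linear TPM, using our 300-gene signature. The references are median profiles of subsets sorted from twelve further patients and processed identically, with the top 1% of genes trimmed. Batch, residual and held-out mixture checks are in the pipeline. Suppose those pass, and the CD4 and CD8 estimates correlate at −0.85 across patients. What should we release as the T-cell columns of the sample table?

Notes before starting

A correlation of −0.85 needs reading against what went into the tubes. These are sorted αβ T cells, nearly all either CD4 or CD8, so the two shares must add to roughly one. When one rises, the other falls. A strong negative correlation is what a working method should produce, and it says nothing about one subset suppressing the other in thyroid cancer. It can fall short of −1 because the fit does not force a fixed total, and noise and minor populations loosen the sum.

Could the fit be trading weight between two similar references? That would also give a negative correlation, since these subsets share most of their transcriptome. But serious trading would spoil recovery of the held-out mixtures, which I am assuming passes. The same result tells me that trimming the top 1% of genes left enough discriminating signal.

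A mismatch between references and samples would worry me if the references came from healthy donors or another library chemistry. They come from patients and were processed identically, and the batch and residual checks are satisfactory. Individual differences in naive and memory content will add some error, though hardly enough to disqualify a descriptive column. Contaminants are at most 2%, and double-negative cells are usually a small minority, so neither warrants another component.

Strictly, fitting linear TPM estimates each subset's contribution to the RNA. That can depart badly from cell counts when cell types differ greatly in size, but circulating CD4 and CD8 cells carry broadly similar amounts. I see no need for a correction.

I will release both columns for all 90 libraries, as estimated CD4 and CD8 fractions of sorted blood αβ T cells, scaled to sum to one. The column description will say that they are RNA-derived and complementary, so they carry a single piece of information and only one belongs in a regression. I am confident in that reading, and the release can go ahead without further analysis.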